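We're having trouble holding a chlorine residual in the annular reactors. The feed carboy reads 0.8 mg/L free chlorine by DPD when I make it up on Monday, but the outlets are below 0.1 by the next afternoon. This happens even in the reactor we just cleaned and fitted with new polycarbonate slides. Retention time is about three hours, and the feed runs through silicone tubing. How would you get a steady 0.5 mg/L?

Since the clean reactor loses it too, I'd suspect the silicone tubing first, followed by decay in the carboy and demand from the reactor itself. Measure free and total chlorine in the carboy, at the end of the feed line and at the outlet, both on filling and 24 hours later. That will locate the loss.

If it falls along the line, replace the silicone with PTFE or FEP, keeping just a short piece of PharMed or Norprene in the pump head. If the carboy is falling, light or demand from the water is probably responsible. Any nutrients should be fed separately, and total chlorine well above free suggests ammonia or organic nitrogen. If the loss is inside the reactor, soak it in about 10 mg/L chlorine overnight and flush before starting a new experiment.

For a steady residual, I'd dose chlorine directly into each reactor from its own dark bottle, made up in deionised water every two or three days. With a one litre working volume, your flow is about 5.6 mL/min, so 50 mg/L stock at 0.15 mL/min supplies roughly 1.3 mg/L. Adjust against the outlet reading, allowing about three retention times between changes.

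Expect to raise the dose as biofilm develops, since even a stable 0.8 mg/L feed may be too little. Check outlets daily, reading the DPD immediately.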